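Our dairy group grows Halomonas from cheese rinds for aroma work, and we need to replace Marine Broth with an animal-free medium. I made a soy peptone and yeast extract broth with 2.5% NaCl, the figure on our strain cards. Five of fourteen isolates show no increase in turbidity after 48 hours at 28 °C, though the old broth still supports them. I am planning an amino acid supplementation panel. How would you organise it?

I would put a salt test ahead of that panel. Your cards describe what worked in Marine Broth, and a Halomonas strain can need a different NaCl concentration once the base changes. In LB, going up to 8% usually gets such strains growing with nothing else added. That is not established for soy peptone, but you can check it cheaply.

Make your soy broth with 80 g and with 20 g total NaCl per litre, including any salt the ingredients contribute. Hold everything else constant. Put all fourteen isolates into both, and use the old broth to show that each inoculum is alive. Two days is too early to give up, so allow fourteen from frozen stocks.

Transfer cloudy cultures once more into the identical broth. Next, record replicate curves from OD600 0.05 until they level off, using separate blanks, and weigh both speed and peak density when choosing. Update each card with the broth and salt level as a pair.

Save the amino acids for isolates that still fail, maintaining those in Marine Broth meanwhile.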